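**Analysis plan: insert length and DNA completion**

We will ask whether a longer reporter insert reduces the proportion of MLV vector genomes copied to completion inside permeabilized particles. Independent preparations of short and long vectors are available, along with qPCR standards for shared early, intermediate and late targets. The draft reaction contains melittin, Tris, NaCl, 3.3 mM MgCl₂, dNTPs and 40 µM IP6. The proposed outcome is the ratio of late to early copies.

**Reaction amendment.** Only reactions supplemented with 6.7 mM neutralized ATP will enter the primary analysis. The draft lacks millimolar ribonucleotides, which would push long products toward background for both vectors and make their ratios uninformative. CTP at 6.7 mM is an acceptable replacement if used throughout. GTP, UTP and additional IP6 are not, since their stabilizing effect does not restore full synthesis.

**Measurement.** Following plasmid digestion and DNase inactivation, reactions will proceed at 37 °C for 10 hours. Column-purified DNA will be quantified, and long products verified by endpoint PCR.

**Validity.** Signal must drop markedly with AZT triphosphate and when dNTPs, melittin or IP6 are individually withheld. Core recovery will not be an acceptance criterion, because it does not predict activity. Each vector will also be run without ATP, as the dependence has not been established beyond one MLV buffer system.

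**Comparison.** We will calculate log₁₀(late copies/early copies) for each preparation and report the mean difference between vectors with its 95% confidence interval. Late values below the quantification limit will be reported as upper bounds.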